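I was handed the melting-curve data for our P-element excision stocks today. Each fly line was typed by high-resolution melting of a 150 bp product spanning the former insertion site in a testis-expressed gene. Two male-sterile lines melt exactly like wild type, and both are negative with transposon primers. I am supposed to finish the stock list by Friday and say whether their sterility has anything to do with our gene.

A melting curve reports only on its own amplicon, and an excision line without any remnant can carry an indel of a few bases 1–2 kb away. Nobody knows how often, so I must look. I will sequence overlapping products from homozygotes, covering the entire gene, its promoter and at least 2 kb on either side, alongside the parental insertion stock and background strain. Any change unique to a sterile line gets a fresh PCR, followed by complementation and rescue. Until then, I will list both as "site intact, flanks unsequenced, cause undetermined."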